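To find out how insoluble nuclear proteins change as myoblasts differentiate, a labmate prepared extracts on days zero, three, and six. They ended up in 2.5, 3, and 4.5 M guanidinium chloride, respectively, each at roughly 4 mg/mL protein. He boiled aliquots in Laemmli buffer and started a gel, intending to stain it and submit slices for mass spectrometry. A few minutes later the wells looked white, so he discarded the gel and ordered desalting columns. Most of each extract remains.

He gave up on the gel too early. The white material forms when guanidinium meets dodecyl sulfate, and it does not show that the protein has been lost. Enough SDS-coated protein to produce stainable bands can still enter, probably in the opening minutes. What his attempt lacked was equal salt across the lanes and a pause to remove the deposit. He can repeat it today as follows.

1. Adjust every extract to 3 M, since unequal salt makes adjacent lanes run differently. With starting volume V and molarity C, the addition is V(3 − C)/5 of 8 M guanidinium chloride below the target, or V(C/3 − 1) of water above it. For 50 µL portions, day zero takes 5 µL of stock, day three takes nothing, and day six takes 25 µL of water. Recalculate the protein concentrations to match loads.
2. Add 5 µL of 5× Laemmli buffer per 20 µL of sample, boil, and load straight away.
3. Run at 80 V until the white deposit has formed and the dye front is within the stacking gel. Both signs are required, because sample still sitting in a well would be rinsed out.
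4. Cut the power, flush the deposit from the wells, and refill the gel compartment with fresh running buffer after discarding the old. This removes the obstruction and excess salt.
5. Complete electrophoresis as usual and stain with Coomassie.

Before cutting slices, he should confirm that lanes are uniform in width and resolved across the size range. Distortion calls for rechecking molarities and loading less volume. Faintness calls for verifying input and slightly delaying the flush. Ethanol precipitation remains the fallback.

The evidence behind this handling is slim and does not show recovery equal to cleanup. A reference protein mixture, run with and without guanidinium in well-separated lanes, would expose obvious losses or mobility changes. Absolute quantification would need its own validation.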